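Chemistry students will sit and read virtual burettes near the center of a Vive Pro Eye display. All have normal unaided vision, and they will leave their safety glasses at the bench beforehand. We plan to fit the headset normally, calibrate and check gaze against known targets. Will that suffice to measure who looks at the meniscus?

Gaze estimates come from images of an illuminated eye, so the illuminators need a clear path. Informal experience is that glasses worn inside this headset tend to fold its rubber flaps across that path, which is why a wearer's failed calibration calls for checking flaps and fog. These students leave their glasses at the bench. No frames will press on the flaps, and the poorer tracking that comes with glasses does not apply. Fit and calibrate as planned, and accept each session whose target errors are small enough to distinguish the meniscus region.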